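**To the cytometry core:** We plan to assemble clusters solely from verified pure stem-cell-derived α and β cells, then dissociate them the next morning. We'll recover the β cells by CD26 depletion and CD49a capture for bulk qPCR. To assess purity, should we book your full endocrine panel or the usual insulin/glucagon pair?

**Reply:** Whenever surface markers define a sample, I ask what else could meet the definition, since other lineages can share them and be mistaken for the target. With complete stem-cell islets, δ cells can be captured alongside β cells and contribute transcripts. Not every lab sees this, so people sorting that material should check with insulin and somatostatin.

However, a column can only retain what is loaded onto it. Your clusters are built from two known cell types, which leaves no δ population to carry over. The impurity you can have is α cells that escape depletion. Book the insulin/glucagon pair, and report insulin-only cells as a fraction of all nuclei.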